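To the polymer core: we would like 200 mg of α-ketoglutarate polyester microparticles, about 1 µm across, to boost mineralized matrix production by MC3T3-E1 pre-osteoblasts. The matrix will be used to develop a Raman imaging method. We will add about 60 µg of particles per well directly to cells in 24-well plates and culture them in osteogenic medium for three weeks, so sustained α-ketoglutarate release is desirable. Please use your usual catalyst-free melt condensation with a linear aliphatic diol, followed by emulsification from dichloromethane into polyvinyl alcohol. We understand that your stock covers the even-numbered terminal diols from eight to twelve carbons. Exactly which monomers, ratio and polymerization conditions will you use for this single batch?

The diol deserves the closest scrutiny, because hydrolysis releases one molecule of it for every α-ketoglutarate. Sixty micrograms of polymer contains roughly 0.2 µmol of repeat units, equivalent to about 0.4 mM of each monomer in 0.5 mL of medium. Gradual release and feeding will lower that exposure, but particles of 1 µm settle onto cells and can be internalized, concentrating their products locally.

Decanediol or dodecanediol would give a more hydrophobic, probably more crystalline polyester, which is attractive for sustained release. However, longer diols also partition more strongly into membranes and clear less readily into the medium. Even mild toxicity over three weeks could cost the matrix you need. Octanediol lowers that risk and carries slightly more α-ketoglutarate per milligram. Its polymer may be softer and erode sooner, but should remain water-insoluble and suitable for emulsification. That is an acceptable trade when the goal is mineralization.

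The released acid is well within the medium's buffering capacity and too dilute to sequester much calcium. There is no metal catalyst to carry over, while routine evaporation and washing should remove dichloromethane and most polyvinyl alcohol. Residual polyester will contribute carbonyl and methylene Raman bands, but these should leave the phosphate band near 960 cm⁻¹ distinguishable, and changing the diol would not eliminate them.

Equimolar feed favours chain growth and minimizes leftover diol. Moderate heating under nitrogen limits keto acid decomposition and diol loss, and gram scale comfortably covers purification losses.

We will melt α-ketoglutaric acid (1.46 g) with 1,8-octanediol (1.46 g), 1:1 molar, without catalyst, stirring at 130 °C under flowing nitrogen for 48 hours. We will precipitate the polymer in cold methanol to remove monomers, then emulsify as requested to supply 200 mg. We are moderately confident in this choice; toxicity from the longer diols is a plausible risk, unproven in your cultures.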